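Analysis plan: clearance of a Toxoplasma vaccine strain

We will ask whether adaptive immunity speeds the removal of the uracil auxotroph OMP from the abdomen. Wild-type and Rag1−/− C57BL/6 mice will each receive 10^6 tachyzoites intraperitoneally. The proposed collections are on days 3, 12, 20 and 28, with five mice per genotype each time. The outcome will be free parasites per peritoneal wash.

Collections will move to days 3, 6, 9 and 12. This dose is fatal to Rag1−/− mice in two to three weeks, so the later dates would yield selected survivors or no animals at all. Mice will be assessed daily against humane endpoints, and any euthanized early will be sampled and reported with their removal day.

We will compare counts by genotype and day using a model that allows growth as well as decline. A decay-only model would be wrong, because free parasites in the knockouts should rise about tenfold by day 12. The genotype difference will therefore be reported as net burden, combining replication and removal.

A rise will not itself be read as reversion, since OMP multiplies in this host while still needing uracil. Recovered parasites will be washed and cultured for three days on fibroblasts with and without 300 µM uracil. If they grow without it, we will replace the stock and repeat the affected groups. If they grow only with it, we will retain the counts and make day 12 the primary comparison.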